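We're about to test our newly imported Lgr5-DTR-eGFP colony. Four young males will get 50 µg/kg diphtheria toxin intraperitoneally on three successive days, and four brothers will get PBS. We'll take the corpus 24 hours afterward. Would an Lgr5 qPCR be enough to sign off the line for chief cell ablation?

Validate the colony by staining for gastric intrinsic factor (GIF). A working line can lose its chief cells yet show normal Lgr5 levels, because the cells that remain also express the gene.

On coded slides, count GIF+ cells per upright gland, divide by the PBS mean, and subtract from one to get depletion. Confirm the loss with H&E. Lgr5 results are mixed across labs, so run qPCR on all eight mice and adopt it as support only if it follows the counts. If the chief cells are gone, approve the line.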